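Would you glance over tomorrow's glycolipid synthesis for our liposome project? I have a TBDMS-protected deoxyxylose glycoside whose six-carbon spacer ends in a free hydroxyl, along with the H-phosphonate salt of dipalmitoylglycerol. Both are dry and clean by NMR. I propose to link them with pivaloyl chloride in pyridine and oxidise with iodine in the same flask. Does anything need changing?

You can go ahead in pyridine. Displacement to an N-glycosyl pyridinium salt, the reason for switching to 2,6-lutidine, threatens reactive sugars with phosphorus on the anomeric oxygen. Your phosphorus starts on glycerol and ends up a whole spacer away from the sugar, so it never becomes an anomeric leaving group.

Couple with about three equivalents of pivaloyl chloride for 10–20 minutes, checking by TLC. Oxidise with 1.5 equivalents of iodine in 98:2 pyridine/water, quench with thiosulfate and isolate the triethylammonium salt as you normally would.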